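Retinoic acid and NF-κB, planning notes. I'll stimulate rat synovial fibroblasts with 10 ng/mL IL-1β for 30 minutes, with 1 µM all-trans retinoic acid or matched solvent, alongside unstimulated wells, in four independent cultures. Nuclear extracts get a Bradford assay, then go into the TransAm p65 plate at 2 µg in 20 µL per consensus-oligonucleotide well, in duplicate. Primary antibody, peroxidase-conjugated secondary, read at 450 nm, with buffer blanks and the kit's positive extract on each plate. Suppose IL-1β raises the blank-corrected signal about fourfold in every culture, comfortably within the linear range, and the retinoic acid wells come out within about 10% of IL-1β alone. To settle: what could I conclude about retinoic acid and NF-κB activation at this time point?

If I imagine that this apparent lack of effect turns out to be wrong, despite clean blanks and a good positive extract, where would I look? Working back from the colour, my first suspect is protein sticking to the well or the DNA regardless of sequence, which neither control would reveal. But the antibody reports p65, so other stuck proteins should contribute little, and the unstimulated wells get the same 2 µg of extract. General stickiness should therefore give a similar background everywhere. To hide real inhibition, it would have to account for much of the fourfold rise, with retinoic acid blocking specific binding while leaving nuclear p65 abundant and equally sticky. That seems unlikely in a blocked, washed assay, especially when p65 entering the nucleus is exactly what I expect 30 minutes after IL-1β. Competition with wild-type and mutant oligonucleotides would confirm specificity, but my reading doesn't depend on it. Saturation can't be hiding a decrease either, since the signal is in the linear range.

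Going further back, could the cells have received inactive retinoic acid? It is sensitive to light and oxidation, and nothing on this plate verifies its activity. However, 1 µM is far above the nanomolar concentrations that engage its receptors, so nearly all of it would have to be lost. With a fresh stock protected from light, I don't expect that.

I would conclude that 1 µM retinoic acid, given on this schedule, has no substantial effect on the IL-1β-induced rise in nuclear p65 DNA-binding activity at 30 minutes in these fibroblasts. That argues against it blocking the early steps of IκB degradation and p65 nuclear entry. It leaves open a small effect, an effect after longer exposure, or a change in how well p65 drives transcription once bound, which this assay doesn't measure.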